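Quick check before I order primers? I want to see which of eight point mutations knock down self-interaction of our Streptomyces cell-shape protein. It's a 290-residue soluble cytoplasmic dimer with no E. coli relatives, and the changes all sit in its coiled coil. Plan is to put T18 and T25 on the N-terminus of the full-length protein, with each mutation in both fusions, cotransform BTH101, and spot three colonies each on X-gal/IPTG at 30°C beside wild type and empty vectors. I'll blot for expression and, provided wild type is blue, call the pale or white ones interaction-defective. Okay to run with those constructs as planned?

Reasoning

What could turn a colony white besides lost binding? The tags could be badly placed, but wild type has the same geometry and must be blue first. A mutant could be unstable, and your blot addresses that. Is the blot itself a fair comparison? Mostly, with one catch. The usual vectors use lac promoters, which respond to cAMP. In BTH101, a pair that fails to interact makes little cAMP and so may make less protein. A true binding mutant could then look merely unstable.

Could a defective mutant stay blue? A native partner might bridge the fusions, but with no E. coli relatives that seems unlikely. Could a wild-type subunit rescue it? No, because both fusions carry the mutation. Crowding in the membrane is no concern for a soluble protein. A mild defect might still look blue, since X-gal color saturates. That limits sensitivity, but it doesn't undermine the pale or white calls you plan to make.

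Might a substitution move the tags apart while leaving the dimer intact? It is possible in a coiled coil. Still, the fusions have some flexibility, and I think weakened association is much the likelier cause.

I see no good reason to redesign, and I'm fairly sure these constructs will answer your question. Order the primers and run it as planned. Just grow the cultures for the blot with added cAMP as well as IPTG, so expression doesn't depend on the interaction.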